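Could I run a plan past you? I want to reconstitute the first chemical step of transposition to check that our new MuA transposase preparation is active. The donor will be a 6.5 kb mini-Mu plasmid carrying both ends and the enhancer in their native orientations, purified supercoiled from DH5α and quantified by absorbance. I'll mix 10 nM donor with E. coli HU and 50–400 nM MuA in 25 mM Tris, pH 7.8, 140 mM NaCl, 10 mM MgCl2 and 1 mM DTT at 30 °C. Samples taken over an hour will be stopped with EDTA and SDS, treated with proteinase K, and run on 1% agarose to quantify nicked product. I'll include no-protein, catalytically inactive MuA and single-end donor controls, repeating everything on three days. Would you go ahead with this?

What the gel will show is supercoiled plasmid becoming open circle, and a single nick anywhere can cause that. A contaminating nuclease in the MuA or HU is therefore my first concern. However, it should also nick the single-end donor, whereas efficient MuA cleavage requires two ends paired within a transpososome. That control tests the very preparation in question. Inactive MuA provides a further check on the HU and buffer, while the no-protein sample reveals pre-existing nicks and handling damage. Nicking that depends on both ends and active MuA would be hard to explain otherwise.

Could an active preparation look dead? Assembly under these conditions needs negative supercoiling, correctly oriented ends, the enhancer and HU, and all are supplied. IHF mainly helps when supercoiling is reduced, so plasmid from DH5α should not require it. MuB, ATP and target DNA promote later capture and strand transfer, but are unnecessary for donor cleavage. Magnesium supports the chemistry, and the salt, pH and temperature are suitable. The titration provides five to forty MuA monomers per plasmid. Although the lowest point may convert little, the upper range comfortably covers a tetramer plus additional binding sites.

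I also wonder whether the product could be hidden. The cleaved complex holds the ends together and retains supercoils in the Mu domain, which would complicate its migration. SDS and proteinase K remove that constraint, allowing a 6.5 kb open circle to separate well on 1% agarose. Some intramolecular strand transfer might occur, but it should be limited without MuB, and early samples will help show cleavage first. Absorbance could overestimate the donor if RNA remains, though that would hardly undermine a broad titration read as the fraction converted.

I would go ahead as planned. I am confident that the reaction contains what cleavage requires, and that your existing controls leave little risk of mistaking nonspecific nicking for MuA activity.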